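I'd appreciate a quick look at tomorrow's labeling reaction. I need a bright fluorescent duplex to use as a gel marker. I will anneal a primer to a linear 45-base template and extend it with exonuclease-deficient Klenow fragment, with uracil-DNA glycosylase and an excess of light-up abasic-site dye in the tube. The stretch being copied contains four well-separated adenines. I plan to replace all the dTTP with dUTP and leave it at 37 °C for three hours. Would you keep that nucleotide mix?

Yes, keep 100% dUTP. Dropping to around 1% pays off in long rolling circle reactions, where synthesis continues for hours and sparsely labeled product eventually outshines densely labeled product. Your short linear template is copied once, so extra time makes no extra DNA, and each copy has just four well-spaced labeling positions. Any dTTP only takes some of those away, and at 1% dUTP most copies would carry no label. Run the extension as planned, include a dTTP-only tube for background, and check the band on your gel.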